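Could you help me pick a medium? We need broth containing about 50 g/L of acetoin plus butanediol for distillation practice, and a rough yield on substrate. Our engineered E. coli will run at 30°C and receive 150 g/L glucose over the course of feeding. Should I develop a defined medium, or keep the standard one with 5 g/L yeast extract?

You'll be crediting product to one ingredient while another could also supply it. That distorts the answer when the second source accounts for much of the total, as it does when these diols are made from acetate. There, titers are tiny, and extract can sustain growth while acetate contributes almost nothing. A blank only reveals the problem, so one switches to defined medium with vitamins and a single 0.9 g/L dose of aspartate, ideally in a host lacking ldhA and adhE.

Your mass balance is quite different. Even if the extract became diol gram for gram, it would provide only a tenth of your target, and its real share will be smaller. At that titer, nearly all the product must come from glucose. Keep the standard medium and calculate your rough yield as usual.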